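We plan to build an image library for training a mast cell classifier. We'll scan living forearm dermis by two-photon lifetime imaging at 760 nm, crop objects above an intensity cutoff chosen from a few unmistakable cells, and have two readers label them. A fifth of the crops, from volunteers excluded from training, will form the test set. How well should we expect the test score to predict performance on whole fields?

Leakage between training and testing is the usual fear, but using separate volunteers deals with that. I'd look instead at the admission step that both sets share. A criterion modelled on obvious examples sheds the unobvious ones, and checking the survivors cannot expose the loss. In bacterial sequencing, the program Clair3 can mislabel real mutations as mixed signals, nobody knows why, and its strict mode deletes them. Rechecking its reported sites never recovers one that was deleted from every sample.

Your cutoff is that strict mode, and your test set is the list of reported sites. Expect the score to flatter the classifier, which will have seen few faint cells and is liable to miss them in whole fields.

Those will mostly be long-lifetime cells. Although they are the brighter group in unsensitized cultures, the order is reversed in living dermis, where short-lifetime cells are about 2.5 to 2.7 times brighter. The reason is unknown. Build the library around the dim group: measure it in a pilot, lower the cutoff to admit it, and allow nearly three times the bright group's exposure at fixed, safe power. Have your readers check size, shape and granularity, since other cells have overlapping lifetimes. Finally, test against whole fields rescanned with longer exposure and annotated by hand, scoring the long-lifetime cells separately.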